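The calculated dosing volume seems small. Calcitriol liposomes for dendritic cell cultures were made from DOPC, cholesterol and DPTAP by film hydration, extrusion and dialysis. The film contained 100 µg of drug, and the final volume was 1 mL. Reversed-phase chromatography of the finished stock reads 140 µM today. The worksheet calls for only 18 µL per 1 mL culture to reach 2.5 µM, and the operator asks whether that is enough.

Use the calculated volume. Severe calcitriol loss is a concern when cholesterol-containing liposomes are based on saturated DSPC, which keeps about 2% regardless of charge while size and zeta potential look normal. This batch is based on DOPC, for which roughly 60% retention is expected, and its assay agrees. There is no reason to reformulate or add extra stock. The ordinary dilution applies: 2.5 µM × 1,000 µL / 140 µM is about 18 µL. Bring that to 1 mL, and include the usual empty liposome control at the same lipid dose.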